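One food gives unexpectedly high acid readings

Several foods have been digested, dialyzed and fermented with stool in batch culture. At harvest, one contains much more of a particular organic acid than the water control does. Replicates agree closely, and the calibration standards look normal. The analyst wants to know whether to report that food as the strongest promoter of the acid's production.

The acid may have entered with the digest. Repeated water changes do not ensure that dialysis removes it, and a control without food cannot correct for it. Endpoint subtraction overstates the net effect by the entire starting gap between food and control, which can turn a loss into an apparent gain. Replicates sharing a digest will reproduce this error faithfully.

1. Find out where each culture started. If samples were saved at inoculation, assay them and compare every food with the control for each acid. A similar food is not a valid substitute.
2. Test the uninoculated digest. Predict the baseline as (digest concentration × digest volume ÷ culture volume) + the contributions from medium and inoculum. This should match any measured baseline.
3. If no initial samples exist, use that prediction and identify it as an estimate. Stored digest is more dependable than a fresh preparation.
4. Recalculate the result. Subtract each vessel's initial concentration from its later concentration, then subtract the change in the control. Give the initial values and replicate uncertainty with the answer, which reflects production less consumption.
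5. If no baseline can be measured or estimated, restrict the report to endpoint concentrations. State that acid carried in cannot be separated from acid made, and do not rank the foods by production.
6. When repeating the run, include water that has undergone both digestion and dialysis. Sample every vessel directly after inoculation, centrifuge promptly and freeze the supernatants. Add collections at, for example, 5, 10 and 16 hours of a 24-hour incubation, since formate and succinate may peak and subside.

The original subtraction can stand if measured starting gaps are trivial relative to the effect. Carryover has been little studied, its mechanism is unsettled, and no general correction factor exists, so check the preparations you actually use.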